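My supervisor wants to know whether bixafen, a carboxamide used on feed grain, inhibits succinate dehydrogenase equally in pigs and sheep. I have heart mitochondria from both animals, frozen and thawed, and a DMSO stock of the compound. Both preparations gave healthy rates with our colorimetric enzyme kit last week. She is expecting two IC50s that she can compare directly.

Dye assays that supply quinone would understate bixafen's potency, because the two compete for one site. I'll therefore use only the membranes' quinone and titrate succinate:cytochrome c reductase, reading 550 nm with cyanide, rotenone, equal DMSO and a malonate blank. Pig and sheep samples must start at similar succinate dehydrogenase activity, since loading affects IC50. Bixafen can also inhibit complex III, so each species gets a glycerol-3-phosphate:cytochrome c reductase titration, again without added quinone. Only if that IC50 is much higher will I credit succinate dehydrogenase. Otherwise, I'll report that both complexes may be involved.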